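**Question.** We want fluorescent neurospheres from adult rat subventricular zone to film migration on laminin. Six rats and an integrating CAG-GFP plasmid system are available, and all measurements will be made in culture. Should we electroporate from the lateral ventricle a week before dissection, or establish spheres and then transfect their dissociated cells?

**Model answer.** The first option presumes that the marked cells will include the ones that matter. Where marking varies with cell type, an active group can remain invisible. Human grafts in mouse brain illustrate this, since some of their neurons lose reporter fluorescence and get passed over during recording.

Here the invisible group could be the sphere founders, costing six rats and leaving nothing to film. In adult mice, ventricular electroporation labels mostly ependymal-layer cells and practically no spheres, probably because access determines uptake. In rats this remains a suspicion, testable by scoring and passaging full-sized fluorescent spheres from about three electroporated animals.

Mouse work requiring labelling in vivo should use tamoxifen-induced GFAP-CreERT2. For this culture-only question, choose direct transfection. Exclude clusters of 5–10 cells, and passage green spheres to confirm self-renewal before filming.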